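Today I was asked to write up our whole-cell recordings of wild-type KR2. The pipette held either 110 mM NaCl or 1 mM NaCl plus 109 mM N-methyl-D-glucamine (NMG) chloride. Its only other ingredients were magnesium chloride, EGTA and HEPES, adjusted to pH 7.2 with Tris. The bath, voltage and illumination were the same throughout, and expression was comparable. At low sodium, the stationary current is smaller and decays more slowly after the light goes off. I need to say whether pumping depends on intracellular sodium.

Could the replacement ion be carrying current? That would be a concern with around 100 mM potassium, which KR2 pumps weakly, and I would then need a potassium-free control with equal sodium. Our pipettes contained no potassium, however, and NMG is not transported. We also measured current directly, so nothing rests on the size of a spectral signal.

I will make the usual comparison and report that lowering intracellular sodium slows pumping. Since labs differ on KR2's behavior at low sodium, I will check that the trend holds across our cells as I plot them.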